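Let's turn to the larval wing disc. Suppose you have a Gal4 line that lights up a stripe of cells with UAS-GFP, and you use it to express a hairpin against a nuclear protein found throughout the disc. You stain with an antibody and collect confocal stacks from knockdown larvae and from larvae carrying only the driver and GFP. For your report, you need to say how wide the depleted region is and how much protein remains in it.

Most of you would outline the green stripe and divide the staining inside by the staining next door. But who told you the cells next door were untouched? A little Gal4 may make enough hairpin to silence a gene while making too little GFP to see. Cells that expressed the driver earlier may also still lack protein. In the ovary, c587 depletes cap cells that look GFP-negative, even with cool rearing. If something similar happens here, you will underestimate both the width and the strength of your knockdown.

Whether it does happen with this driver is something you have to measure. Raise both genotypes on your experimental temperature schedule, then stain and image them identically. Align the discs by a landmark that doesn't depend on Gal4. At each position, including well outside the stripe, subtract background and divide the knockdown intensity by the control intensity at that same position. That gives the fraction remaining. Repeat with a second hairpin. Your depleted region extends as far as that fraction is reproducibly below one, green or not.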